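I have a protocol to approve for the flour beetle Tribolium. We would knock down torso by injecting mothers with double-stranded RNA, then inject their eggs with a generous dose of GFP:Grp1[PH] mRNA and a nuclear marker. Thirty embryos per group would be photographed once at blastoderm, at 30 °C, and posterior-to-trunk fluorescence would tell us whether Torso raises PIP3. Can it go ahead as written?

The protocol loads cells with a probe, takes away the presumed source of its ligand, and counts on the pattern fading. Yet when the preferred ligand runs short, excess probe may be retained by something else in the same place.

In Drosophila, this sensor, strongly expressed, stays enriched at the poles without Torso and appears to expand. Binding to other lipids is one untested explanation. I don't know that beetles behave likewise, but our generous dose and knockdown give me reason to suspect it. We might announce that beetle Torso doesn't control PIP3 when our readout simply couldn't see the change.

In flies, the decrease emerges from membrane-to-cytoplasm ratios in individual pole buds, followed through mitosis. It shows at cycle 10 metaphase and not 150 seconds earlier, on limited evidence. I can borrow that approach, but can't assume the same cells or timing.

I'll ask for a pilot first. We'll film the posterior cortex of control and knockdown embryos every 30 seconds, align on metaphase of one division, and divide membrane by cytoplasmic intensity around each nucleus, averaging per embryo. We'll repeat this with less sensor, and with a general membrane marker to check geometry. If the sensor's local ratio alone falls while the pole stays bright, the snapshots would have misled us. The pilot will set the dose and comparison time, and we'll run the real test on fresh embryos.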